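Dear student,

A fungal geneticist would naturally assume that fewer colonies from a mating mean fewer cell fusions. But in some species, mutants unable to merge their nuclei fuse normally and still yield few colonies, probably because the fused cells arrest or die.

A chemist may likewise reject a DNA probe that gives no electrical response to cortisol. At some temperatures it binds without signalling, probably because the shape change that the sensor needs is missing. Both people are watching for a sequel, and missing events that have none.

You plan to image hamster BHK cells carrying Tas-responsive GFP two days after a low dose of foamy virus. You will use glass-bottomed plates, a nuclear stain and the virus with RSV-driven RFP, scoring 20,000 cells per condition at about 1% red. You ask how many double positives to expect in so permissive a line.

Your event is infection, marked by red, and your sequel is Tas production, marked by green. Like outgrowth or refolding, it may not follow, though for its own reasons: Tas starts from a weak promoter, and some genomes may be defective. I suspect that you will see few green cells and be tempted to blame the microscope.

In permissive HT1080 cells, cytometry finds only about a tenth of constitutively marked cells green at two days. Tas-linked markers overlap much better because they never reveal the rest. Your cells and instrument may differ, but provisionally expect just 20 double positives. Run a pilot to measure the red fraction and its green share, then divide the events you want by their product. If a tenth holds, image enough wells to score 400,000 cells per condition for 400 double positives.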